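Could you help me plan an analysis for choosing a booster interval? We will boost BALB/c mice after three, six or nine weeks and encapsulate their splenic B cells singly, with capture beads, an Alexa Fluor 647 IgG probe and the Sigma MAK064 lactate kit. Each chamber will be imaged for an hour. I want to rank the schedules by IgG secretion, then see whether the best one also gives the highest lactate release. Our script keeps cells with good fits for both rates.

Base the ranking on a parallel run without the lactate kit for each schedule. With the kit, the probe fades in roughly 10–60% of occupied droplets, leaving their IgG unmeasurable. That share depends on immunization and timing, so your script could rank the schedules on differently filtered samples. Removing faded droplets also pulls lactate estimates downward.

Take images about ten minutes apart, with empty droplets as photobleaching controls. Before fitting any rates, extract the probe intensity, I, over each whole droplet, since the bead-to-droplet ratio can hide fading. Compute percentage loss as 100 × (first I − lowest subsequent I) / first I. Flag anything above the median plus three standard deviations of the losses in occupied, kit-free droplets, a threshold likely to fall near 10%. Inspect those droplets for tracking errors and report the flagged fraction for each schedule.

Drop the requirement for two good fits. Enter flagged cells' IgG as unmeasurable, never zero, and retain their lactate rates. Choose the interval from the kit-free IgG, then compare lactate with the flagged cells included.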